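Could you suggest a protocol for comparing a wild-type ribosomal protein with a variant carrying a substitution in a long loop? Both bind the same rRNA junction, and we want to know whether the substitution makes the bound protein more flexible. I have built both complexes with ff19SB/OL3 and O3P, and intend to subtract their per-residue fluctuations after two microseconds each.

Change the water first. With these force fields, polarizable O3P can disorganize loops, termini and metal sites within hundreds of nanoseconds, so your subtraction could compare two damaged proteins.

Run replicas of both variants under two fixed-charge setups, ff19SB/OL3 with OPC and ff14SB/OL3 with SPC/E. Track interface and junction tertiary contacts for the full duration, because OPC can disrupt them even after a quiet first 500 ns. That evidence is limited, so let your own comparison guide you. Credit the substitution with extra flexibility only after viewing the loop for unraveling and checking that both setups agree.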